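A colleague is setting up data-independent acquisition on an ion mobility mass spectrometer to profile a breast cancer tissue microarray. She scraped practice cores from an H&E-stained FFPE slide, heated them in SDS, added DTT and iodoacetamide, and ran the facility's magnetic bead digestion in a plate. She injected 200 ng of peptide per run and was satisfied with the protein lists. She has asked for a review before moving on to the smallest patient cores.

These runs cannot tell us whether the small cores will supply enough material. Fixed peptide loading keeps identifications looking normal even when most of a sample has been lost. Her preparation invites such a loss: treating H&E lysate with DTT and iodoacetamide can cut yield by as much as 80%, probably through eosin. That happens in the well, so a different acquisition mode cannot prevent it.

She should move the SP3 protein clean-up ahead of reduction and alkylation, which should return yield to around the unstained level. Her present washes come too late to rely on.

The revised run begins with extraction and de-crosslinking in just 2% SDS and 300 mM Tris, pH 8. Each cleared lysate receives beads at tenfold the protein mass, or 200 µg if microdissected, followed by 2.5 volumes of acetonitrile and 10 minutes of shaking. With the plate on its magnet, she should draw off the supernatant, wash twice with 70% ethanol and wash once with acetonitrile.

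The clean beads go into 80 µL of 50 mM ammonium bicarbonate. Reduction follows in 10 mM DTT (50 °C, 45 minutes), then cooling and alkylation in 20 mM iodoacetamide (22 °C, 45 minutes, dark). Digestion uses one part trypsin to fifty parts protein overnight at 37 °C, plus the same again for four hours. Since SDS can persist, she should then acidify to 1% formic acid before bringing acetonitrile to 95%, allow 10 minutes for binding, rinse with acetonitrile and release the peptides in 2% DMSO.

The size of the effect outside brain is uncertain. Before using the array, she should test both sequences on equal amounts of matched stained and unstained breast tissue from several patients. By fluorometric peptide assay, the stained-to-unstained ratio should approach one with the new sequence. She should also examine missed cleavages and confirm that samples cluster by patient instead of by staining.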